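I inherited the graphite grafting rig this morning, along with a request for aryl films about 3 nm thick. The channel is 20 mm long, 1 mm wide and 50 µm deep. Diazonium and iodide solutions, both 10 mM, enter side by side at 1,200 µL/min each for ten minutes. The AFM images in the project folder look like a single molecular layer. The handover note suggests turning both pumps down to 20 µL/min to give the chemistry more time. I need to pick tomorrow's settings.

First I need residence times. The channel holds 1 µL, so dividing by the combined flow gives 0.025 seconds now and 1.5 seconds at the suggested setting. That jump could take me straight past the thickness maximum to another monolayer. Making aryl radicals also makes iodine, which traps them extremely quickly. Once trapping dominates, their concentration is roughly the production rate divided by k[I₂], so letting iodine collect can cancel the benefit of better mixing.

I'll start at 150 µL/min per inlet, or 0.2 seconds, and also run 50 and 450, each for ten minutes. That starting point comes from one geometry, so my peak may lie elsewhere. I'll scratch each film to bare graphite and measure the AFM step at the same spot. I'll also profile along the channel, since a rise followed by a decline would warn me against slowing further.

Then I'll hold the best flow and extend the run, which delivers more radicals without changing the steady solution composition. Later layers grow slowly, so I should allow a couple of hours for 3 nm.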